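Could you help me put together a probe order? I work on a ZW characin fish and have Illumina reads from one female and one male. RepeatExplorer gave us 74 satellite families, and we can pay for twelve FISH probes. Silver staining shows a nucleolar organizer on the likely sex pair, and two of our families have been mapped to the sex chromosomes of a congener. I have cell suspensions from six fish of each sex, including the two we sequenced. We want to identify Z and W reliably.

Set aside at least six of the twelve places for families chosen without regard to sex bias. This is the decision that matters most.

The female/male ratio is R = (A_female + Z + W) / (A_male + 2Z), where A is the autosomal total. A family with 60 units on autosomes, one on Z and six on W scores only 1.08. Equal blocks on different arms score 1. Conversely, your female might simply carry a larger autosomal array than your male, which could produce both your top ratio and a huge absolute excess.

1. Normalize each family's abundance to library size and calculate R.
2. Choose up to six families with R ≥ 2, no male reads or R < 0.75, starting with the most abundant in each direction. Keep strongly female-biased families eligible even below 0.02% of the genome. Their counts are noisy, but they can be exclusive to W.
3. Begin the reserved places with the two families from the congener.
4. Add any that share a supercluster with ribosomal DNA, since your silver staining makes them promising.
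5. Complete the order with clearly tandem families, mixing the most abundant with some at roughly 0.1–0.25% of the genome. The top families may distinguish the pair or may label every centromere alike, so try them on both sexes.
6. Hybridize several fish per sex, including the sequenced pair, whose karyotypes may explain misleading ratios. Record the arm, position, number and intensity of sites.
7. Where a probe marks both Z and W, orient the arms by two-color FISH with a second marker. Accept only consistent differences, because Z sites can vary too.

The even split and abundance range are judgment calls from a few species, and the support for rare families comes from just one with a highly differentiated W. If your pair has barely diverged, there may be no diagnostic satellite.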